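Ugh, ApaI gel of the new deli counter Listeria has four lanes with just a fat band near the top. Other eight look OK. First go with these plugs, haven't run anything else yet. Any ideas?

That fat band is almost certainly uncut DNA. With eight good lanes, the enzyme stock and run conditions are fine, so my first bet is something inhibiting digestion in those four plugs. The likely causes, in order, are these.

1. Proteinase K, detergent or EDTA was left in the plugs. Rewash at 50 to 55°C with shaking, twice in water and four times in TE, for 10 to 15 minutes each. Equilibrate slices in restriction buffer for 15 minutes before digesting.
2. Those slices didn't get enough enzyme, or held too much DNA. Use fully submerged 2 mm slices in 200 µl of master mix with about 50 units each, for at least two hours. Check your supplier's temperature, as ApaI is often used at 25 or 30°C.
3. Lysis was incomplete, especially if the plugs are cloudy or the wells stain brightly. Repeat the proteinase K lysis and washes. If that fails, remake them, treating the cells with lysozyme at about 1 to 2 mg/ml for 10 to 20 minutes before casting.
4. The isolates resist ApaI. Some L. innocua clones do, possibly through DNA methylation, while cutting well with AscI, so check the species. Extra washing or enzyme is unlikely to help these.

One gel should narrow it down. Rewash the four plugs plus one that worked, then run three slices from each, one with ApaI, one with AscI and one with no enzyme. If both enzymes now cut, it was washing or digest setup. If neither cuts the four but the good plug works, make fresh plugs from pure cultures. If AscI cuts and ApaI still cuts only the good plug, it's probably a property of the strain. Confirm once with fresh plugs, then type them with AscI, adding SmaI or sequencing if you need more resolution.

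Should they prove resistant, record them as "ApaI non-typeable" and keep them in the analysis, as a combined two-enzyme tree can silently drop them. They could be one strain living on that counter, though shared failure alone doesn't prove it, so compare their AscI patterns.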